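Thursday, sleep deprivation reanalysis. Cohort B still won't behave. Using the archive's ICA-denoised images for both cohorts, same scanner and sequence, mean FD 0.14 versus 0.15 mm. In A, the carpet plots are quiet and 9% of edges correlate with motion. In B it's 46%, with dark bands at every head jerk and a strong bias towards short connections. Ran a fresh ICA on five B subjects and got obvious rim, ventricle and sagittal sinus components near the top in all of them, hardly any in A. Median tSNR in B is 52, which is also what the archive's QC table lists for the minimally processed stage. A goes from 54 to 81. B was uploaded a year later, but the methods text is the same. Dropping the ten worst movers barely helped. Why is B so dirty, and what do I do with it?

My best bet is that B was never actually denoised, and the archive's files are the minimally processed images under the wrong label. Its tSNR matches that stage exactly, the artefact components ICA should have removed are still there, and motion is the same as in A. The methods text was probably just carried over.

Quickest check is to download the minimally processed version for a few B subjects and subtract it from my files. Identical voxel values would settle it. I should also rule out my own download script pointing at the wrong derivative. If the images differ, I'll look at the noise component lists and logs, since empty lists or a failed classifier would leave nearly the same mess.

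If the mixing matrices and labels exist and look sensible, I can apply the regression myself with fsl_regfilt, matching A's settings. Otherwise, the safest route is to run both cohorts from the minimally processed stage through one pipeline, using ICA-AROMA or FIX, with motion and aCompCor regression plus censoring as the fallback. I'll try five subjects first, expecting tSNR to climb towards 80 and the bands to fade, then recheck motion correlations in the full cohort.

The ten movers go back in until then, and cohort comparisons are on hold. Email the archive today with the tSNR figures and subject IDs.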